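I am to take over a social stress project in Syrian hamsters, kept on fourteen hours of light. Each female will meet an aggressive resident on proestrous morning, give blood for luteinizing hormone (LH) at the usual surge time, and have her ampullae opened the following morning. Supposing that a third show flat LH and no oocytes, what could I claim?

Both measurements are appointments with something that doesn't stay. Whenever a state wears away with time, looking late makes it seem smaller than it was, or absent. I remember this from yeast, where silenced DNA strongly resists a newly induced polymerase but leaks after long exposure, possibly through brief openings. A late sample misses most of the protection.

My passing state is an ampulla with oocytes in it. If a female ovulated ahead of schedule, they might have travelled on by morning, and evening LH wouldn't alert me. I would count her as blocked and exaggerate the effect. Some stressed mice with flat LH and empty ampullae do carry oocytes lower down, apparently released early. I don't know that hamsters do, so I need to look.

As the plan stands, I could claim only that normally timed ovulation was disrupted. To say more, I'll remove both oviducts intact, with the ovary and a little uterus, at an hour when control ampullae are full. Wherever an ampulla is empty, I'll open the entire tube with fine needles and note how many oocytes lie where. Only two completely searched, empty oviducts will count as no ovulation detected.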